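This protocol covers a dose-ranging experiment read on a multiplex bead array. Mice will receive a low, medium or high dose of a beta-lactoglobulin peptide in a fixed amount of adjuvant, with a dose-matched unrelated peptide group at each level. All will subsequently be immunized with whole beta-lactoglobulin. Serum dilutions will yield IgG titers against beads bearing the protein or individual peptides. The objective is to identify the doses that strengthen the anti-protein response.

The customary analysis subtracts the matched control at each dose, which wrongly takes for granted that the control does nothing. An unrelated peptide can depress the subsequent response roughly threefold without sharing sequence with the antigen or showing immunogenicity after priming. Because this happens in the animal, neither dose matching nor blank-bead subtraction removes it.

We will therefore add a seventh, concurrent arm, primed with adjuvant alone and immunized identically. We will fit an ANOVA to log10 anti-protein titers across all arms. At each dose, Tukey intervals will be reported for test minus adjuvant, control minus adjuvant, and test minus control, each converted to a ratio as 10^difference.

A dose qualifies as enhancing only if it exceeds both its matched control and adjuvant alone. A gap produced by a falling control will be labeled suppression, even if it widens with dose. Imprecise contrasts will be labeled unresolved.

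Final sera will also be read on beads bearing the control peptide, since antibodies to it may emerge late. Support for this suppression is narrow, so we will measure it at each dose and apply no fixed correction.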